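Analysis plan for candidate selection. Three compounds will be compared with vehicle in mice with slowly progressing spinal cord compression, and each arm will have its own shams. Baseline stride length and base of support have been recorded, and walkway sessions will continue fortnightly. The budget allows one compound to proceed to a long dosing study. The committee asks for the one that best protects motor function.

Advancing the compound with the best footprints could discard the most protective one. A drug that preserves movement while increasing pain can produce short, broad, guarded steps.

1. Selection will rest on endpoint swimming and rotarod, each divided by the matched sham mean. Swim speed, which depends little on paw loading, will come from continuous, wall-free swims at 25–30°C.

2. Rotarod exposure will be confined to the endpoint as a precaution against exercise altering progression. Five daily 30-minute sessions at low speed will precede three averaged trials at 3.5 to 35 rpm, capped at 500 seconds.

3. At baseline and fortnightly, all mice will acclimatize for an hour, then receive ten 0.4 g filament touches per paw and three tail flick trials. Those exceeding two baseline withdrawals will be excluded from pain analyses.

4. Poor gait with hypersensitivity and superior performance will count as motor protection with a possible pain liability, reported separately.

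Support for the guarding interpretation is slim, so any such arm will be refilmed under non-sedating analgesia before the committee decides.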